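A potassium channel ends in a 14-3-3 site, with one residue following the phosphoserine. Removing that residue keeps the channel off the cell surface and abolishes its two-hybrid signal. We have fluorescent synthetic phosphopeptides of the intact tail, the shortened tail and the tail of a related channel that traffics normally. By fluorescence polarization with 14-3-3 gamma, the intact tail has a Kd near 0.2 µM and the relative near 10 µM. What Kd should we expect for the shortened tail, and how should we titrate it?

A hasty answer would call the shortened tail a nonbinder and rank it last, possibly overestimating its Kd tenfold or more. To see why, follow how each signal arises.

In a cell, only a fraction f of tails carries the phosphate. With 14-3-3 in excess at concentration P, a fraction P/(Kd + P) of those is bound, so

occupancy ≈ f × P/(Kd + P).

The final residue serves both the kinase and 14-3-3, and looser binding may expose the phosphate to phosphatases. Deletion therefore lowers both factors. If each fell to a quarter, occupancy would fall to a sixteenth, which could look like nothing. Synthesis sets f to one, leaving only the binding defect. The steps follow from this.

1. Scale from the parent. Multiplying 0.2 µM by roughly 3 to 25 predicts 0.6 to 5 µM, still tighter than the functional relative. These factors rest on little evidence, so test them by titration.

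2. Titrate about 10 nM labelled peptide with gamma from 1 nM to about 100 µM, alongside an unphosphorylated control. A weak isoform such as sigma could miss the binding.

3. Fit signal = baseline + amplitude × P/(Kd + P), then add points around the fitted Kd.

4. Measure phosphorylation separately. Compare the tails in a short kinase reaction, because long incubations let poor substrates catch up. Estimate cellular f on phosphate-affinity gels with phosphatase-treated and serine-to-alanine controls.

5. If a second phosphosite lies immediately upstream, compare singly and doubly phosphorylated peptides. The extra phosphate can push Kd to hundreds of micromolar.

6. Compare the mutant with the relative in the same assay. If it binds at least as tightly, affinity alone cannot explain its retention. Examine f and the COPI retrieval coat, whose binding phosphorylation itself can block.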